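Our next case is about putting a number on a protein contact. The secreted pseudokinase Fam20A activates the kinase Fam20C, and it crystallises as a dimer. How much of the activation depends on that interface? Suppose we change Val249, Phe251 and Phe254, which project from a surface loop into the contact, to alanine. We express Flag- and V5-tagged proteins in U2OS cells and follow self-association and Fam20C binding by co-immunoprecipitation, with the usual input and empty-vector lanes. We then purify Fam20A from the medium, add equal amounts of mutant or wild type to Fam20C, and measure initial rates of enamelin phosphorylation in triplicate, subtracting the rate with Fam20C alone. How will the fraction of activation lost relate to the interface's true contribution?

We would naturally take the fraction of activation lost as the share that depends on the interface. If wild type adds ten units to the rate of Fam20C alone and the mutant adds two, that share is about 80%.

We would overestimate it if the alanines unfolded Fam20A, but for that these side chains would have to support the fold. They project outwards from a surface loop, so trimming them removes a contact patch while leaving the core packed. We also collect protein that has passed secretory quality control, which retains most misfolded molecules. Our input lanes would reveal poor expression, and adding equal amounts of purified protein removes differences in yield. Global misfolding is therefore an unlikely explanation.

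The straightforward reading holds. Co-immunoprecipitation tells us how fully the mutations disrupt self-association and whether Fam20C binding relies on the same surface. With the contact broken, we can take one minus the ratio of mutant to wild-type added rates as a fair estimate of the interface's contribution at the concentrations assayed.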